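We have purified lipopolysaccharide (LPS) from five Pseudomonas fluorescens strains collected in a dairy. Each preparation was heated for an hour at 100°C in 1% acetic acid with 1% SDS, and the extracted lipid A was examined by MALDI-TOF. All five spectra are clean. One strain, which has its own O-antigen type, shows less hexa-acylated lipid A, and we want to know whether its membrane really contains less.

Suppose lipid A form i has abundance aᵢ, released fraction fᵢ and detection response rᵢ. Intact LPS is barely detected, so its signal is proportional to aᵢ × fᵢ × rᵢ.

Signal differences therefore reflect abundance only if release is comparable. Yet one strain can need roughly fourfold more acid, SDS and time than its relatives. How often this happens is unknown, so release must be measured for every strain.

Cleavage destroys the O-antigen ladder, so overall release is approximately 1 − (treated ladder/untreated ladder). Silver-stain an SDS-PAGE gel carrying equal treated and untreated loads, tenfold-diluted untreated LPS, and a control known to cleave. A ladder fainter than the dilution implies about 90% release or better.

Acid also damages lipid A, so the best treatment is the mildest that removes the ladder. For resistant samples, try 2% each of acid and SDS, then 4%, sampling hourly for four hours at 100°C.

Finally, true abundance cannot depend on the procedure. After escalating, hydrolyze an independent preparation in 1 M acetic acid (100°C, 1.5 to 4 hours) and check that the spectra agree.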